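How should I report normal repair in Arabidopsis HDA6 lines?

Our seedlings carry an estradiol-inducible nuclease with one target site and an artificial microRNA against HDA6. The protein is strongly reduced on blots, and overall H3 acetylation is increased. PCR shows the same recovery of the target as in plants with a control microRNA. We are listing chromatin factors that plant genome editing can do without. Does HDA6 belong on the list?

List it as unresolved. Your blots describe whole seedlings, and the remaining HDA6 could be too scarce to maintain overall acetylation yet plentiful enough for one break.

Harvest both lines before estradiol, at the end of induction, and several times across repair, choosing times from the control microRNA plants. Split each harvest among western blotting, repair PCR and chromatin immunoprecipitation, and confirm comparable cutting. Precipitate HDA6, acetylated H3 and total H3, with an IgG control. Amplify a distant locus and a region beside the cut, since primers spanning it miss broken molecules.

Convert signals to percent input and subtract IgG. Residual occupancy is the knockdown value divided by the control value at each time when the control clearly exceeds background. Normalize acetylation to total H3.

HDA6 belongs on your list only if repair stays normal while occupancy remains near background and local acetylation remains high. Late arrival with declining acetylation calls for repeating these checks in a null mutant. Evidence for this problem comes from a narrow setting, so your own time course must show whether it occurs in seedlings.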